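Dear colleague,

A result can repeat beautifully because the choice that most affects it never changes. A rodent's third molars can be larger than a developmental model predicts when measured by length, yet smaller by area, since area includes width. Measuring the lengths again would never tell you.

Retinal fluorescence lifetimes also depend on a choice. They come out longer when a whole cell's photons are fitted together than when small pixel groups are fitted, perhaps because sparse data lose the late photons. In both fields, each method looks sound until it meets another.

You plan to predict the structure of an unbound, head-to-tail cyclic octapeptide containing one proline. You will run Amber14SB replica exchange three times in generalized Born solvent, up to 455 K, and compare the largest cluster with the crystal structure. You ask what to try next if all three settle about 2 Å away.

Your three runs amount to measuring tooth length three times. Each faces the same barriers, and escape in a ring can demand a joint flip of neighbouring ψ angles, which 455 K may not deliver. All three could overpopulate one wrong basin, tempting you into explicit water at up to a hundred times the cost, with no dependable gain.

First try a hotter ladder with nothing else altered. A fall in that cluster's share at 300 K points to trapping. Then change the sampler and the ψ parameters separately.

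The tooth measures should be reported apart, but your protocols can usefully be combined, because in these peptides wrong basins tend to differ while the native one recurs. Run Amber96 and Amber14SB, each with replica exchange (eight replicas, 1 μs each) and simulated tempering (10 μs, 300–500 K). Drop the first 10%, pool equal numbers of 300 K frames, and take the largest cluster's centroid as your prediction.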